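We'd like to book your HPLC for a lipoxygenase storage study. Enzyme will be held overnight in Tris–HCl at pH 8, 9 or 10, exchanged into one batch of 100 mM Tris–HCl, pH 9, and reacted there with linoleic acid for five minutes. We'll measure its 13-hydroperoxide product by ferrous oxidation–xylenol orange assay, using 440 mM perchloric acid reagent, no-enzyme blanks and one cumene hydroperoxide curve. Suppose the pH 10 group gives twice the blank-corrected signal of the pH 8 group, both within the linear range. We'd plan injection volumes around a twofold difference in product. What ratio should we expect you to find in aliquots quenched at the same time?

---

The question is whether twice the color means twice the 13-hydroperoxide, so I am looking for anything that would make the color yield differ between your groups.

Acidity comes first, because the iron and xylenol orange complex is sensitive to pH, and 100 mM Tris consumes some of the reagent's acid. Had you assayed samples in their storage buffers, that could have mimicked an activity difference. But every group is exchanged into one batch at pH 9, so each brings the same buffer load to the reagent. Any effect should be shared.

Cumene hydroperoxide need not give the same color per mole as linoleic acid hydroperoxide. That could bias your absolute concentrations, but a common response factor cancels in a ratio within the linear range. Your blanks account for peroxide already in the substrate, and iron from catalytic amounts of enzyme should be negligible beside the iron in the reagent.

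The assay also counts the 9-hydroperoxide, which we could separate from the 13 isomer. Reaction pH can alter that split, but yours is identical across groups, and I see no good reason for overnight storage to change the positional specificity of the surviving enzyme. Oxygen depletion or unequal recovery during exchange could affect how much product forms, but both methods would see that same change. Matched quenching removes the difference in reaction time.

I therefore expect about 2 to 1, pH 10 over pH 8, and I am fairly confident of that within ordinary assay error. Go ahead and plan your injection volumes around the twofold difference.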